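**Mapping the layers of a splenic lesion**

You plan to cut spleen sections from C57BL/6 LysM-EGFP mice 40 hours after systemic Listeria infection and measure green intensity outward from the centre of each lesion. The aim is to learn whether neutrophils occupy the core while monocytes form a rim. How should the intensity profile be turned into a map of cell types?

**Problem:** The profile cannot supply cell types. Although resting spleens contain bright neutrophils and intermediate monocytes, their EGFP levels are too alike at this stage of listeriosis. Colouring the map by intensity could invent layers or hide real ones.

**Fix:** Mark all green cells as myelomonocytic. To resolve layers, add independent markers.

**If you still want an intensity threshold:**

1. Dissociate spleens from about three uninfected mice and three matched to your dose and harvest time.
2. Stain for viability, CD11b, Ly6C and Ly6G. Use 1A8, because RB6-8C5 recognises monocytes as well as neutrophils.
3. Define both subsets with the green channel ignored.
4. Superimpose their EGFP distributions, acquired on scale with unchanged settings.
5. Accept a threshold only if the subsets separate in both sets of mice and it also works in stained sections.

**Action:** A pooled map cannot answer a question about core and rim, so stain these sections for Ly6G and Ly6C and draw the layers from the antibody signals.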